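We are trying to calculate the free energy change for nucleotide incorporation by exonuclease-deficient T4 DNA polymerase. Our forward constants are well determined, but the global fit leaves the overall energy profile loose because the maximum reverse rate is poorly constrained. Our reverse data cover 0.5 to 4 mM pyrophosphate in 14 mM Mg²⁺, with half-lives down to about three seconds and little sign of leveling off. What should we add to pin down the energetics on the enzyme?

Most people would add replicates below pyrophosphate's roughly 5 mM solubility limit, but your energies would still rest on an extrapolated plateau. Instead, preincubate enzyme–DNA with up to 12 mM pyrophosphate, trigger with Mg²⁺, and quench within 20 seconds. Precipitation needs around 30 seconds, which you should confirm by turbidity.

Enter these data into the global fit without metal occupancy scaling, which would distort the energies if slow nucleotide release limits the rate. Support comes from just one polymerase, so check that rates follow k = kmax[PPi]/(Kd,app + [PPi]), and retry with more Mg²⁺ if they sag.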